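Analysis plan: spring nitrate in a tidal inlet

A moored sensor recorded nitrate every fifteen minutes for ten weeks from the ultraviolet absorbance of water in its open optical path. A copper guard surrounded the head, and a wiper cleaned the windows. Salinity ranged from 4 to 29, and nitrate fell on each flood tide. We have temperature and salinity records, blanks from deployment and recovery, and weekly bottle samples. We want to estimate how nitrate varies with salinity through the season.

We will process the record in the standard way, with no adjustment for the guard. Copper hardware is a concern when nitrate is measured with Griess reagent, because Cu(I) appears to destroy the intermediate that forms the dye. This sensor measures light absorbed by nitrate itself, so there is no colour reaction to disrupt.

1. We will remove readings taken during servicing or wiper passes and flag those with poor light transmission.
2. We will apply the manufacturer's temperature and salinity correction, since bromide in seawater also absorbs ultraviolet light.
3. We will estimate baseline drift from the opening and closing blanks and subtract it, assuming a linear change unless the record shows a step.
4. We will match each bottle to the nearest reading and report the mean and standard deviation of the differences.
5. We will regress nitrate on salinity for each week, allowing for serial correlation and inspecting the residuals for curvature.

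Subject to these routine checks, we will interpret the decline on each flood tide as the arrival of seawater containing less nitrate.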